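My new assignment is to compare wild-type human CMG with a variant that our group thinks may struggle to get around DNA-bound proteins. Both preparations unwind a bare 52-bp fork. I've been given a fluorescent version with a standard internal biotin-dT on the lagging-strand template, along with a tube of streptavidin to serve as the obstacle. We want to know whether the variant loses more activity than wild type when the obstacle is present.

A weaker product band could mean that fewer helicases got past, or that fewer ever got on. Attaching the protein to a fork this small before CMG arrives can cut yield roughly in half. If the variant is more sensitive to crowding during loading, I could wrongly give it a bypass defect. Both enzymes therefore need to load on naked DNA.

The obstacle must also stay put. Streptavidin leaks from ordinary biotin-dT in duplexes, although it looks secure on the lone oligo, so I'll substitute traptavidin.

1. I'll expose traptavidin-bound duplex to free biotin without enzyme, matching the assay's duration and temperature. Substantial loss means switching to a PEG4 spacer.
2. I'll use a pilot gel shift to find the dose and time that saturate the fork, trying 5–10 minutes first.
3. I'll load each CMG at 50 nM onto 5 nM bare fork in 0.1 mM ATPγS for two hours at 37°C.
4. Only then will I add traptavidin.
5. I'll start with 2.5 mM ATP plus excess biotin and allow 10 minutes at 30°C.
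6. I'll quench with buffer containing 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor, then run unheated samples on a native gel.

Each enzyme also gets a traptavidin-first reaction and one with no traptavidin. Inhibition confined to the traptavidin-first tube points to loading. Crowding is only an inference from that pattern, and some forks show no penalty, so I need these lanes for the human protein.

The dye must be on the biotinylated strand, where bypass will give a released strand still carrying protein. The shifted fraction should match with and without free biotin, confirming that binding preceded unwinding. Before calling the two enzymes equivalent, I'll look for pauses in single-turnover time courses, adding competitor DNA along with the ATP.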